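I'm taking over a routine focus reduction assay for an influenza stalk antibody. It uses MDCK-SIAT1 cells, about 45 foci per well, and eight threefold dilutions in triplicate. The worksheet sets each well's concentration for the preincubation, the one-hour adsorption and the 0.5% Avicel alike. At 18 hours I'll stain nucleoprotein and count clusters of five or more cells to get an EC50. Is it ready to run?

There's a change of liquid midway through a process whose end product I score. Such a change can understate an inhibitor by removing it before the later stages it acts on. For a stalk antibody, those stages can matter most: a plain overlay can make it seem around ten times weaker, probably because infected cells are then free to pass virus on.

For that to happen, the antibody would have to disappear with the inoculum. On this worksheet, the Avicel carries the same concentration as the liquid it replaces, so exposure is continuous through entry and spread.

I'll run it as written, calculate inhibition against untreated wells, fit it against log concentration, and record the timing and five-cell threshold with the EC50.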